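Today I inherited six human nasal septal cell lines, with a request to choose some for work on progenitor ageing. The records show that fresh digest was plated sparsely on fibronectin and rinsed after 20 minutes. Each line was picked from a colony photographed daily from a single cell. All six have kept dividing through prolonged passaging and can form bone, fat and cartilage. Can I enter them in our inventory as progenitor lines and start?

What would make me doubt that label? I would worry if someone had pooled everything that stuck and called it a progenitor culture. Around half of a fresh septal digest can stick, and the usual mesenchymal markers appear during culture whether or not cells were selected. Reports differ from lab to lab, so anyone holding such a pool should check it against unattached and unsorted cells.

These records describe something else. Every line traces to one cell, and each has shown sustained proliferation and differentiation. The label rests on how each clone behaves, so the number of neighbours that originally attached has no bearing on it.

I will therefore register them as clonal progenitor lines and carry on normally. I will thaw early vials, confirm viability and mycoplasma status, and continue the growth curves, calculating doublings per passage as log₂(cells harvested ÷ cells seeded). For the ageing work, I will choose lines with both early and late stocks. There is no need to redo the isolation.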